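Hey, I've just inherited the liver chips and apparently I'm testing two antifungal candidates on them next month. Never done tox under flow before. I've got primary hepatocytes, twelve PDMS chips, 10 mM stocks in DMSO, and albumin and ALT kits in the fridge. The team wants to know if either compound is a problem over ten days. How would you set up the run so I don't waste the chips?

I'd test each compound at one high, relevant concentration with proper replication, and leave dose finding to plates. Your biggest risk is false reassurance, because PDMS can soak up lipophilic antifungals.

1. Ask for the expected unbound Cmax and aim for roughly 20 to 30 times that as free drug, solubility permitting. Your stocks give only 10 µM at 0.1% DMSO, so request stronger ones if needed.

2. Run a 96-well range finder now, from about 0.1 to 30 µM with matched DMSO, reading ATP at 72 h. Lower the chip dose if it kills outright.

3. Perfuse both compounds through tubing and a cell-free chip, ideally a used one, and compare inlet and outlet by LC-MS. If losses exceed about 20 to 30%, precondition the flow path and report measured exposure.

4. Allocate three chips each to vehicle, compound A and compound B, two to a positive control such as 10 mM acetaminophen, and one to the absorption test. Match DMSO throughout.

5. Seed one plateable donor lot at over 80% viability on collagen I. Follow the lab's established flow rate, often around 30 µL/h in small channels, and degas the medium. Allow three to five days to stabilise, take two baseline collections, then randomise.

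6. Dose for ten days with fresh medium daily. Image and collect daily, recording volumes. Measure albumin and ALT on days 1, 3, 7 and 10, running ALT fresh, and finish with ATP or live/dead staining.

Check beforehand that both kits detect your effluent levels and that the albumin kit doesn't recognise BSA.

I'd flag a sustained albumin fall of 30 to 50% against vehicle, or a repeated twofold ALT rise. A negative only counts if vehicle chips stay healthy, the positive control responds and the drug reaches the cells.

If exposure is unknown, use two concentrations per compound in duplicate, with three vehicle chips and one positive control. If absorption is severe, use sandwich cultures or spheroids instead.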